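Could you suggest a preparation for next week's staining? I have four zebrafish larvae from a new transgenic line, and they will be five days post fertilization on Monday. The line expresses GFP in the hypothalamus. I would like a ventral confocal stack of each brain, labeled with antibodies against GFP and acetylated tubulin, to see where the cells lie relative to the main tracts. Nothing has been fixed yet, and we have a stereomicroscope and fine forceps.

Fix in paraformaldehyde and dissect by hand. Dissection becomes a bottleneck when you need dozens or hundreds of brains, and then it pays to fix in trichloroacetic acid, digest with collagenase and swirl the brains free together. You have four larvae, which means about twenty minutes with forceps. Piloting a digestion would take longer and use up specimens.

After fixation, wash the larvae and remove the eyes, jaw, gills and skin around each brain. Run your normal whole-mount staining with both antibodies, then mount the brains with their ventral surfaces toward the objective.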